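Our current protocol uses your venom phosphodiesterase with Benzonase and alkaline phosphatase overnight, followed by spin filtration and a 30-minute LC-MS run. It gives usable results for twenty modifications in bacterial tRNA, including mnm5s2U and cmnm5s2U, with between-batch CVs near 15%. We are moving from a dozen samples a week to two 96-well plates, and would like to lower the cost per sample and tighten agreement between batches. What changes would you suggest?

I would add a stable isotope internal standard and drop the spin filters. The first should do most for batch agreement, and the second removes what is probably your largest consumable cost.

- Make one large batch of labeled tRNA. Grow your organism on 13C glucose, ideally with 15N ammonium, confirm that it contains all twenty modifications, and store aliquots at −80 °C. Add a fixed amount before digestion to correct for losses and ion suppression, then normalize to the canonical nucleosides.
- Digest in sealed plates from one master mix. For 1 to 2 µg of tRNA in 30 µL, start with about 5 U Benzonase, 0.05 U phosphodiesterase and 1 U phosphatase in 10 mM Tris, pH 8, with 1 mM MgCl2 at 37 °C.
- Titrate enzyme and time together. Compare full, half and quarter doses at 3 hours, 6 hours and overnight, and choose a condition safely on the plateau. Judge this by mnm5s2U and cmnm5s2U, since modified residues can be released more slowly than canonical ones. For mnm5s2U, also watch its dinucleotide with uridine ([M+H]+ 610.121) and an unidentified product 154 Da above the nucleoside (about 458.1), which heavier digestion seems to favor. If either is substantial, treat absolute amounts as lower bounds. Reserve enough of each enzyme lot for several months.
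- Dilute, centrifuge and inject. Use a guard column and divert the salt front to waste. If pressure or retention drifts, switch to 10 kDa filter plates, checking recovery of hydrophobic nucleosides such as i6A.
- Shorten the run. Two plates currently need 96 instrument hours before controls. Scheduled MRM on a 2.1 × 100 mm, sub-2 µm aqueous-compatible C18 column should allow 12 to 15 minutes, provided your isomers stay resolved.

Randomize samples, include three digests of a pooled reference tRNA and an enzyme blank on each plate, and inject a pooled digest every 12 samples. Keep the waiting plate frozen, because thiolated nucleosides can deteriorate in the queue. If labeling is impractical, normalizing to that reference is the cheaper alternative.

Before switching, run a dozen samples both ways on three days. CVs below 10% are a reasonable target for the stronger peaks.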